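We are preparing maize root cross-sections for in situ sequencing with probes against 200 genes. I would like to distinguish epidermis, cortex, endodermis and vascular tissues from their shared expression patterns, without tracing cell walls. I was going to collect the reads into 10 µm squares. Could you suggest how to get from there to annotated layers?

Make 20 and 40 µm versions of one section too, and put all three through identical independent component analysis and clustering. Squares of 10 µm can produce numerous single-gene components in targeted mouse brain data. Whether maize does this is something to test, especially since coarse squares may blend endodermis with its neighbors.

At each width, ask whether your expected tissues have several matching markers on a component and whether the clusters follow root anatomy. Keep 10 µm if both hold. If either fails, move to the smallest width that passes both.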